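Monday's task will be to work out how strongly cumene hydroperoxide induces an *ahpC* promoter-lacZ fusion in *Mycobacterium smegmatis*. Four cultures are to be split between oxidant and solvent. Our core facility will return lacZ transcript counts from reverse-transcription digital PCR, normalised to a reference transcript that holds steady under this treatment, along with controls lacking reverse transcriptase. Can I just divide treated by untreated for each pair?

This strain and oxidant give me pause, since together they yield β-galactosidase activities that understate the mRNA response. But that problem arises when enzyme activity stands in for the transcript. My numbers will be counts of the transcript itself. Whatever holds the enzyme readings down, neither making the protein nor keeping it active enters my measurement, so I have no enzyme assay to validate. I will divide each treated culture's normalised count by that of its solvent partner and report the four ratios, with their average and spread, as mRNA induction.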